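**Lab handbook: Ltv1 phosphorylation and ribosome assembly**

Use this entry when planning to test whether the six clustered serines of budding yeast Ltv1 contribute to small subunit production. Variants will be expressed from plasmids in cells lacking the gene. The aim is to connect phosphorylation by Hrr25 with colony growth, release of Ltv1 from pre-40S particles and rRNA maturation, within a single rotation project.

Changing three serines in this cluster to alanine impairs growth, release and rRNA processing, whereas changing all six leaves them normal. The full mutant alone therefore cannot show that phosphorylation is dispensable, which makes step 1 the most important.

1. **Build several partial mutants together with the full mutant.** Include S336A/S339A/S342A, which exposes a strong defect, and other combinations, because their effects differ.
2. **Transform wild type and empty vector in parallel.** These define normal function and the deletion phenotype for every assay.
3. **Spot serial dilutions and score after 3 days at 23 °C.** Keep the controls on the same plate for direct comparison. Expect poor growth from the triple mutant and normal growth from the full mutant.
4. **Immunoblot fractions from 7–45% sucrose gradients.** Retention of Ltv1 in the 40S fractions shows impaired release, which colony size cannot identify.
5. **Probe RNA for the 20S precursor.** Its accumulation shows that the defect extends to processing.
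6. **Make the glutamate counterpart of the most defective subset.** This tests whether negative charge can stand in for phosphate. The mimic is imperfect, but in Ltv1 it supports almost normal growth.
7. **Test bypass if the project also asks why the full mutant is normal.** The extra substitutions may loosen binding so that Ltv1 leaves unphosphorylated, or change local structure so that phosphorylation elsewhere suffices. Put wild type, the full mutant or empty vector into an hrr25Δ ltv1Δ shuffle strain, and select against the HRR25 plasmid on 5-FOA. Survival with only the full mutant and empty vector supports bypass. Survival with only empty vector argues against it.
8. **Interpret the panel together.** A healthy full mutant does not cancel a defective subset. Show all variants in one figure, and report the partial mutants' defects as evidence that the cluster contributes to ribosome assembly.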